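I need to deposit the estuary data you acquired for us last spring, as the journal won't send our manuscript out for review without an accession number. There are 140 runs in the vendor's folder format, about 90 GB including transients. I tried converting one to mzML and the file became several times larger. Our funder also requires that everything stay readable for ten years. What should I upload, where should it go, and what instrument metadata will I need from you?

I'd deposit in MassIVE, which is free, handles this volume, and usually provides an accession quickly, with private access for reviewers. MetaboLights is a good alternative if the journal prefers it, though its metadata requirements take longer.

Upload the following:

- Include the intact vendor folders with transients, since these allow full reprocessing.
- Add centroided mzML files. Your conversion probably grew because it stored every profile point, so use MSConvert with peak picking as the first filter and zlib compression. Check that weak peaks survive in one file before converting all 140.
- Provide calibrated peak lists and formula assignments as CSV, since conversion may omit later recalibration.
- Supply a README, checksums and a sample sheet linking filenames to sites, dates, salinity and blanks.

From us, you'll need the instrument model, field strength if applicable, ion source, polarity, source settings, infusion or LC conditions, mass range, accumulation time, scan count, transient length and resolving power at a stated m/z. Also request the calibration method, apodization, peak threshold and software versions. Much of this is already in the method files inside each folder.

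For the ten-year requirement, mzML and CSV provide the readability, while a second copy in your institutional archive can provide a written retention commitment. Start the FTP transfer now, and remember to complete the submission afterwards, because uploading alone doesn't generate an accession.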